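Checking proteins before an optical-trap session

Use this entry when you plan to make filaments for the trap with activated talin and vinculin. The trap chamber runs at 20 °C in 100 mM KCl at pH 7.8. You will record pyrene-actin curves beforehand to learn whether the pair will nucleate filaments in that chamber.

1. Match the chamber's buffer and temperature. A cool, high-salt negative misleads when extended to cell-like conditions, because this pair stimulates assembly in 100 mM KCl at 37 °C and pH 7.0. Your question concerns only the chamber.
2. Compare maximum rates for actin alone, with each protein and with both, to isolate any joint effect.
3. Expect no stimulation, since nucleation at this temperature and pH is gone by 75 mM KCl.
4. Accept a negative without a warm retest, and do not rely on the pair to supply the session's filaments.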